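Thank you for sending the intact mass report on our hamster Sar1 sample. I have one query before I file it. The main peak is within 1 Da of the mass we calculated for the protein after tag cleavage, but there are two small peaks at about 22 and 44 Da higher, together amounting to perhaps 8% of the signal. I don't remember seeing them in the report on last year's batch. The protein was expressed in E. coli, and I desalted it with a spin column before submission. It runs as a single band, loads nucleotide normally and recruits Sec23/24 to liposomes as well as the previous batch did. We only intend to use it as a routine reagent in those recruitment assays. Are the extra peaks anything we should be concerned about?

No, they are nothing to worry about. Peaks at 22 and 44 Da above the main species are the characteristic pattern of sodium adducts, in which one or two sodium ions replace protons. They form during electrospray ionization and do not represent a covalent change to your Sar1.

Spin columns commonly leave a little salt behind, and 8% of the signal is unremarkable. The level varies with the buffer, the desalting, the tubes and the instrument conditions on the day, which readily explains why you might not have seen them last year. It does not mean that 8% of your protein is impure or inactive, so there is no need to correct your working concentration.

The main peak matches the expected cleaved protein, and the single band, normal nucleotide loading and unchanged Sec23/24 recruitment are good evidence that this batch is fit for your assays. You can file the report with a note saying "expected mass confirmed, minor sodium adducts" and use the protein as usual, without repeating the analysis.

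If you ever want a cleaner spectrum for publication, pass a small aliquot through two successive spin columns equilibrated in 100 to 200 mM ammonium acetate, or ask for online reversed-phase desalting when you submit it.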